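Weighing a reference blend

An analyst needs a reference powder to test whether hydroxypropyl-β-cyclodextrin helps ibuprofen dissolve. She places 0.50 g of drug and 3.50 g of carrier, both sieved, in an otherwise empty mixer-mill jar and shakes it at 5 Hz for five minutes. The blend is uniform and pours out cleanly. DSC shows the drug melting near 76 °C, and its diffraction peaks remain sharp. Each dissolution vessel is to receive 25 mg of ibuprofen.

The customary calculation takes drug content from the ingredient weights, and its weakness is the assumption that processing leaves all the drug in the powder. This can fail badly when a labile, low-melting compound is ground at high energy. Colliding balls produce local heating and shear that external cooling cannot prevent, and the depleted product may resemble a good complex. Such material must be dosed from an assay of intact drug.

In this example, the jar held nothing except powder. Without grinding media, and at such a low frequency, the instrument served as a gentle blender. The damaging impacts never occurred, and the clean discharge gives no reason to suspect loss to the walls. The customary calculation therefore applies.

Divide the drug mass by the total mass to obtain 0.50 / 4.00 = 0.125. Each vessel requires 25 / 0.125 = 200 mg of blend. Apply the normal content uniformity checks, run the test, and express release as a percentage of 25 mg. The persistent melting and diffraction peaks are expected for a physical mixture.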